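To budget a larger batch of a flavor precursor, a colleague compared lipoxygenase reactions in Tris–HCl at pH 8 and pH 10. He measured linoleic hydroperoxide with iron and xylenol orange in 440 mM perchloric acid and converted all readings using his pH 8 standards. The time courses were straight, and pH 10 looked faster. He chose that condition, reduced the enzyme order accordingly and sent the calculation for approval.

Using one standard curve is customary, but it wrongly assumes that excess acid cancels differences between sample buffers. FOX response in Tris can roughly double from pH 8 to pH 10, so he might order only half the enzyme he needs.

Before approval, he should prepare standards and blanks in both reaction buffers. Linoleic hydroperoxide is the best standard, since that rough factor is known only for cumene hydroperoxide. He should fit each linear range, divide control-subtracted absorbances by the slope for their own pH, and recalculate the rates. Both the chosen pH and the order may change.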